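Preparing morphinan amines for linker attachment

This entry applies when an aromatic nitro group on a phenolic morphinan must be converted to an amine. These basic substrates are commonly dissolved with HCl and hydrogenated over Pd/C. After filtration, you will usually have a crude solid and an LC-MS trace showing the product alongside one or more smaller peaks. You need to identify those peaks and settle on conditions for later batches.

1. Check for chlorination before assuming over-reduction. HCl can supply chlorine to the product despite the reducing conditions. The evidence is qualitative and comes from one substrate, so measure the level in your own crude.

2. Add 33.96 to the amine's [M+H]⁺ and extract that ion. A coeluting partner two units higher, about one-third as intense, indicates one chlorine. The pair should normally separate from the target.

3. Use positive mode, because chloride adducts imitate this pair in negative mode.

4. Search also at +30, +16 and +2 Da, since precursor, hydroxylamine and over-reduced material may be present.

5. Isolate any chlorinated product for proton NMR. Substitution on the phenol ring, the probable site, leaves one proton in place of two near 6.6–6.7 ppm. Integrate, because the parent can also show a singlet.

6. Remove this byproduct before coupling, since its amine also reacts.

7. Replace HCl with acetic acid in later batches, and start from the free base. This matters most, because it removes the chloride.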